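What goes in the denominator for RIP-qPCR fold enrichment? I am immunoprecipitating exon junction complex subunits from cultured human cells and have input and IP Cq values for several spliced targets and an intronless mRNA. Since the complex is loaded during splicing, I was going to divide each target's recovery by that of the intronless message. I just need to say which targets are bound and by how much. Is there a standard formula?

The denominator should be the same amplicon's recovery in a matched control IP. Although splicing loads the complex, eIF4A3 and Casc3 also crosslink to intronless mRNAs, less than to spliced ones but more than controls do. Dividing by a bound RNA removes real signal, and your weakest targets may then appear unbound.

Split each lysate into an input, a specific IP, and an IP with an equal amount of matched IgG. For both IPs, work out percent input = 100 × f × 2^(Cq_input − Cq_IP), with f being the input volume divided by the lysate volume per IP. Enrichment is specific percent input over IgG percent input. Show both recoveries, and do statistics on log ratios from biological replicates. When IgG is below the quantification limit, use that limit and state the enrichment as a minimum.

Keep the intronless message as a test transcript, with a no-RT control. Some do look negative in qualitative RIP, and labs disagree, so your bias might be negligible. To find out, deplete the subunit, confirm the loss, and repeat. A true negative is close to IgG and unaffected by depletion.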